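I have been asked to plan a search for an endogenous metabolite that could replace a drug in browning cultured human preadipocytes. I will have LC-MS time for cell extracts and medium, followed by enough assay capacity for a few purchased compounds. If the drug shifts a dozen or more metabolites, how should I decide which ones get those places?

My instinct is to take the largest increases in the cells, but that could discard the answer. In these cells, a metabolite can fall during drug treatment, rise in the medium and still reproduce browning when added. The pool is synthesis plus uptake, less consumption and export, so a low level tells me nothing definite about production. I need a filter that ignores direction.

First I need a related drug, preferably with the same known target, and I must confirm that it does not brown the cells. That costs one group but could leave me with only one or a few candidates.

Next I will collect cells and medium at baseline and after vehicle, active drug or inactive relative. I will start at 24 hours with six biological replicates. After controlling the false discovery rate, I will remove medium ingredients and anything driven by medium alone.

Priority goes to metabolites that the active drug raises or lowers and the relative does not change, by Tukey test at p < 0.05. The match between such specificity and activity rests on a single metabolite in one preadipocyte strain, so I am using it to set the testing order.

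Then I will open the raw medium files for each candidate and look below the usual intensity threshold. Processing throws out weak but real peaks, so an empty table entry is no reason to reject one.

If no suitable relative exists, I will compare raw medium peaks between drug and vehicle and try the risers first, a ranking with an unknown error rate.

Finally, adding each compound will show whether it is active, though not whether the drug works through it. My assay places go to the drug-specific candidates, decreases included, each titrated against vehicle and a positive control with viability measured alongside browning.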